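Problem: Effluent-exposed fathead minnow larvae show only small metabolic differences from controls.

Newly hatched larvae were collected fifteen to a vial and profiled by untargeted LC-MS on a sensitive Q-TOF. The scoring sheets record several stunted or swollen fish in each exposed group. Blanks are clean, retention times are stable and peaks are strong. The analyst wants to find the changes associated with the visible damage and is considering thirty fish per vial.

Likely cause: Normal-looking fish may resemble controls and dilute the signature of damaged fish in the same vial. Doubling the number leaves that dilution intact and may reveal nothing new. In zebrafish four to five days old, one larva can deliver about as many usable features as ten.

Check: That equivalence is inconsistent across labs and needs confirming for minnows. Prepare vials of one, two and ten fish. Compare feature counts after blank, dilution and repeatability filtering, then inspect your priority metabolites, since matching totals do not guarantee matching compounds or precision.

Fix: If singles hold up, put one fish in each vial and record its condition before freezing. Freeze-dry it, bead-mill in 500 µL of 80% isopropanol and spin down. Run 8–12 fish per treatment, both damaged and normal. Keep a mixture of spare controls, diluted to one fish equivalent, for quality control.

Confirm: Color a principal component plot by recorded condition. If damaged fish separate while their normal tankmates sit near controls, averaging probably hid the response.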